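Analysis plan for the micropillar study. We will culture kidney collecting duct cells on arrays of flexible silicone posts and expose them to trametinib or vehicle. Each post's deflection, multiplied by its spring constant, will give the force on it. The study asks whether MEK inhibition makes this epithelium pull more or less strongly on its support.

The primary analysis will estimate two drug effects, one at about 80% coverage and one at 100%. A single matched comparison could give a direction that holds only in that state. On 25 kPa gels, a ureteric bud cell line given U0126 pulls less than its controls just before closure and more once closed. Control traction is nearly three times as high in the open state, whereas inhibited cells show no detectable difference. That pattern is unproven for posts, trametinib and collecting duct cells, so our design will check for it.

Each independent run will contain vehicle and drug at both coverages, seeded at two densities from one passage, with equal time in culture and in drug. Fields will be classified before forces are calculated, and the classes will never be merged, since opposing effects could cancel.

We will calculate root mean square force over cell-covered posts and count cells per area to detect unequal crowding. All four absolute values will be plotted. If only controls differ between coverages, we will say so. We will claim an increase or decrease across both states only if the two comparisons agree.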